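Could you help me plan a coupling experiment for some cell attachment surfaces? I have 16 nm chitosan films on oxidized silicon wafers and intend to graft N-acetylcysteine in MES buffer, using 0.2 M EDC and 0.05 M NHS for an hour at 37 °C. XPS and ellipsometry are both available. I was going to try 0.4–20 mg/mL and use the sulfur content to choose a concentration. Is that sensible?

Yes, it is. Sulfur becomes a misleading guide when ultrathin chitosan sits on gold, where excess thiol seems to push the polymer off and bind the metal. Your films are on silicon oxide, which does not bind thiols that way. That competition is absent, so you can optimize sulfur loading in the ordinary manner.

1. Prepare replicate wafers across your proposed range. Include one set in buffer, one with only EDC/NHS, and one with N-acetylcysteine but no activators.

2. Check that the pH is close to 6.5 once everything has dissolved. N-acetylcysteine is acidic, and acid dissolves chitosan on any support.

3. Run the coupling as planned, then rinse thoroughly and dry all samples in the same way. Record thickness as routine characterization, allowing for the oxide in your optical model.

4. Collect survey and S 2p spectra. Allow enough scans for a weak signal, and take care with the background, because silicon loss features can fall in this region.

5. Multiply total sulfur by the share of the S 2p area near 164 eV, which represents thiol and disulfide. This leaves out leftover MES and oxidized sulfur at 168–169 eV.

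6. Compare that value with the set lacking activators. A clear excess supports grafting over simple adsorption. Extra nitrogen, a stronger amide band or a lower contact angle would not establish this, because EDC/NHS can cause all three without any thiol.

7. Plot the value against concentration and use the lowest concentration that reaches the plateau. If it is still rising at the top of your range, you can read that as increasing loading and take the highest concentration, or extend the series.

8. Incubate the selected surface under your culture conditions for as long as an experiment will last, and confirm that the coating and its thiols remain.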